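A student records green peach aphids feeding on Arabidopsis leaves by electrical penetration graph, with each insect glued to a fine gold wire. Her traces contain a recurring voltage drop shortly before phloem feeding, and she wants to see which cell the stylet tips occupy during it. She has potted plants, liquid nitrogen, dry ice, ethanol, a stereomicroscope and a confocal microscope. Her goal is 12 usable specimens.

**1. Where should she pour the nitrogen, and why?**

She should pour it on top of the leaf while the aphid hangs underneath. Aiming at the insect promises faster freezing, but the stream tends to sweep it off and pull out the stylets that mark the cell. With the blade as a shield, the cold reaches the aphid through the tissue.

**2. How does she get from a live aphid to an image?**

She straps the attached leaf into a rotatable holder with an access hole and anchors the gold wire to a contact on it, so that everything turns together. Once the aphid grips the upturned underside, she gently inverts the leaf, leaving room to pour. If feeding has begun, she confirms that the waveform continues.

With suitable equipment, she holds the nitrogen under vacuum for several minutes until it freezes, then pours within about 15 seconds of releasing the vacuum. This should reduce insulating boiling, though ordinary nitrogen may suffice and is worth testing.

She pours during the voltage drop, still recording, and immediately covers the leaf with powdered dry ice. She severs it into 95% ethanol at −78.5 °C. After at least two days there and at least one at −20 °C, it warms slowly in a foam box.

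She searches the underside in ethanol under the stereomicroscope with transmitted light, including leaves without aphids, since the body usually snaps off and leaves the stylets embedded. She dissects from the upper surface to the phloem, removing xylem, and only then cuts out about 50 mm² around the stylets for staining and confocal imaging.

**3. How many freezes should she plan, and what should she check?**

Only one third to one half will retain stylets, so she needs at least 24 to 36, plus extras for dissection losses. Each specimen needs visible tips and a waveform that lasted until freezing. Unidentifiable cells are scored as uncertain. The benefit of shielding is unmeasured and rests on experience with small aphids on thin melon leaves, so she should adjust her numbers after a pilot.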